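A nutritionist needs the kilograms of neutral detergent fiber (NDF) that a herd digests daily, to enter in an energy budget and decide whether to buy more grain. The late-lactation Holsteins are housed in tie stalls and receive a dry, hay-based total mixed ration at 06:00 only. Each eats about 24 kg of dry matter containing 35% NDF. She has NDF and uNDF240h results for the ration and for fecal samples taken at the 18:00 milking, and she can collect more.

Collect new samples at 14:00, or at both 18:00 and the following 06:00, before building the energy budget.

**Question 1. Why are the existing samples not enough?**

They were taken 12 hours after feeding. The marker uNDF240h, which is the fiber remaining after 240 hours of in vitro fermentation, does not leave the cow at a steady concentration. On this routine it tends to be scarcest in feces 0–4 hours after delivery and close to its highest at 12 hours. Fecal NDF changes proportionally less, so the evening samples probably give nearly the highest digestibility of the day. Sampling more cows at that milking would preserve the bias.

**Question 2. How should she obtain digested NDF?**

1. She samples each cow eight hours after feeding for three days. Alternatively, she samples at 12 and 24 hours on those days, letting peak and trough roughly offset each other.
2. She dries the samples and pools equal weights by cow.
3. She measures NDF and uNDF240h in the pools and ration on a dry matter basis.
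4. She calculates the digested fraction as 1 − (ration uNDF240h / fecal uNDF240h) × (fecal NDF / ration NDF).
5. She multiplies that fraction by NDF intake, here 24 × 0.35 = 8.4 kg per day.

**Question 3. How could the original samples affect the grain decision, and how can she check the new ones?**

An overestimate of one to three percentage points would credit each cow with about 0.1–0.25 kg of digested fiber too much per day, making grain look less necessary. That range is a rough allowance and should not be subtracted as a correction. If she cannot resample, she should label the budget as probably optimistic.

Support for the suggested hours is limited, and they have not been verified against total fecal collection. She can compare them with composites gathered every 2–3 hours from several of her cows, changing the time if the within-cow differences consistently share a sign.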